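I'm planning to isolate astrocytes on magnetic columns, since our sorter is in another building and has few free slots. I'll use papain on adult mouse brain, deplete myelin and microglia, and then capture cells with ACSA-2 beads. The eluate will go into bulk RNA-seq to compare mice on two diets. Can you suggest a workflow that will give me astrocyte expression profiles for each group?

First compare your eluate with unsorted cells and a flow-sorted ACSA-2-high sample by qPCR. Measure Aqp4, neuronal Tubb3 and Snap25, and endothelial Pecam1 and Tie1.

In flow sorts, including intermediate events raises both unwanted marker sets despite immune and oligodendrocyte exclusions. Keeping only high cells lowers both, leaving traces. Whether beads share this problem isn't established, but columns offer no intensity gate, and neuronal death doesn't guarantee that neuronal RNA is gone.

Use the columns if both sets are low in your eluate. Otherwise, book the sorter and collect only high cells for both diets.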